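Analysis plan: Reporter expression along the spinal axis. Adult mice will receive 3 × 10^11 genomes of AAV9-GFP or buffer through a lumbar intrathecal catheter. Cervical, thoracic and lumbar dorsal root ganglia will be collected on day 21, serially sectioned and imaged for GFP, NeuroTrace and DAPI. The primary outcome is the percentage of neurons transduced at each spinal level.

Identify neurons in both the NeuroTrace and GFP channels, and grade tissue damage at every level. At this dose, intensely fluorescent neurons can lack Nissl signal, while others may be replaced by satellite cells. Relying on NeuroTrace could therefore understate transduction most where expression is strongest.

A blinded analyst will first trace nucleated NeuroTrace profiles with GFP switched off (N). A single cutoff from identically processed buffer controls will define the positives (P). The analyst will then lay the tracings over unsaturated GFP images and add untraced positive cells with neuronal morphology and a nucleus (A). Uncertain profiles and clusters of small nuclei will be logged but excluded.

For each animal and level, we will tabulate 100 × (P + A)/(N + A) next to 100 × P/N, because the correction rests on reasoning and its size is unknown.

Adjacent hematoxylin and eosin sections will be graded blind as showing no lesions, increased mononuclear cells, or nodules replacing one or several neurons. Neurons per section will be compared with controls, although quantifying loss would require stereology. Wherever lesions occur, the outcome will refer to surviving neurons.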